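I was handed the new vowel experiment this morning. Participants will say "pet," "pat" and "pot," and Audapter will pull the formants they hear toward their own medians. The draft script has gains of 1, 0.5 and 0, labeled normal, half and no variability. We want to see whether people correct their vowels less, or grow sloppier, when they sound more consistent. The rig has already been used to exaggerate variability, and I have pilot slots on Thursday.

Those labels assume the audio follows the arithmetic. But the rig has to estimate and refilter real formants, and its errors could be a large share of the little deviation we intend to leave. Exaggeration would swamp those errors, so that earlier use doesn't reassure me. I should be prepared for gain 0 to leave around half.

On Thursday, then, I'll run 0 first and save both microphone and headphone audio. The shift logs would only repeat my instructions back to me, so both channels go through a separate offline tracker.

I need matching windows, 40–60% of the vowel for the middle and 5–30% for what people hear in time to correct. For every speaker, vowel and window, I'll find the offline baseline median and convert with c = 1200 × log2(F / baseline median). Each trial gets D = sqrt(c1² + c2²), and each speaker gets R = mean heard D / mean produced D.

R decides the design. If it is near 0.5, gain 0 is our half condition and we have no zero condition. I'll raise the gain only if R is clearly lower. The drafted 0.5 probably does too little, although I have no measurements for intermediate gains. Even my expectation of half is thinly supported, and I don't know whether the remainder is audible.

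I'll keep gain 1 to confirm R near 1, and look through the tracks for offline mistakes or steady offsets that could inflate the ratio. I'm fixing the exclusion rule now: attenuation with R of 1 or more has failed. Everyone's R still gets reported.

For sloppiness, I'll follow produced distance in bins of about 15 trials, because whole blocks could conceal a change. Drift also adds distance, so I need 95% ellipse areas before claiming wider spread.

If centering stays put, I can say only that the reduction we achieved didn't detectably change it. Calling it independent of hearing would take negligible heard deviation from early in the vowel.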